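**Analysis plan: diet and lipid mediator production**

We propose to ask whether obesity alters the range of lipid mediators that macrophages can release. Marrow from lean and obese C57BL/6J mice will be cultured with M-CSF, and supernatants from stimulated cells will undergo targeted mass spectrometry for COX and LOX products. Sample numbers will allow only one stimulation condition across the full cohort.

Stimulate for 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium. The conventional alternative, 2.5 µM A23187 for 15 minutes, draws substantially less product overall from these macrophages. We suspect that bacterial factors keep the cells working longer, though it could just be the extra collection time. As the outcome isn't uniform across labs, we will begin by crossing both stimuli with both durations in our own cells. If ionophore at its best gives as much above blank and leaves cells healthy, we will switch. If not, the whole cohort gets conditioned medium.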